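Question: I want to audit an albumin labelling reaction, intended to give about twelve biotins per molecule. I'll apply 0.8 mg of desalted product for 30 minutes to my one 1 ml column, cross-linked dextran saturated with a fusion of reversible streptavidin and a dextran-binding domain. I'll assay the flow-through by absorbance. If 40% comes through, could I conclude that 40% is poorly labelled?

Best answer: Leftover biotin reagent is the usual suspect, but desalting takes care of that. Look instead at your reliance on a small bed whose binders each come with a large attachment module. The module points the binder outwards, but probably occupies room that other binders could have used. Once the few that fit are full, perfectly good target passes by.

Your dextran saturates at around 5 nmol of tetramer per ml, with about 1.5 albumins on each. At 66 kDa, that makes 0.5 mg. Nearly 40% of your load would emerge even with flawless labelling, and you might discard a good batch.

With only 1 ml available, choose by ligand density multiplied by targets per ligand. Ordinary amine coupling, at 1 mg of streptavidin per ml of agarose, manages just one albumin per tetramer, but fits three times as many tetramers and so binds about 1 mg. Switch to that, and measure its capacity by overloading it with known, well-labelled albumin for 30 minutes. Keep your test load within 80% of that figure before interpreting the unbound fraction.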